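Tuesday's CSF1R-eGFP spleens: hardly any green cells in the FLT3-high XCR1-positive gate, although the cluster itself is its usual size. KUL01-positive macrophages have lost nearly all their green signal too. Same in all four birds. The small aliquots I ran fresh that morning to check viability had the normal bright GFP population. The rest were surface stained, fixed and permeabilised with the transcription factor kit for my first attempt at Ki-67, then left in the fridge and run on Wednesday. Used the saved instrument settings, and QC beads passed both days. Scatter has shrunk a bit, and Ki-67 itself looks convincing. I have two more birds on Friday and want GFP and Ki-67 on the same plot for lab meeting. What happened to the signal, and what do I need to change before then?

The transcription factor kit almost certainly cost you the GFP. These buffers permeabilise before soluble GFP is adequately fixed, so it leaks out.

On Friday, surface stain, then prefix in 2% methanol-free formaldehyde for 15 to 20 minutes at room temperature. Wash, continue with the kit and Ki-67, and run that day. Prefixing can weaken Ki-67 staining, so split each spleen to compare 5, 15 and 30 minutes, alongside fresh and kit-only aliquots. Treat your GFP compensation control with the same prefix.

As a fallback, fix another aliquot in 4% formaldehyde for 15 minutes and permeabilise with 0.1% Triton X-100 for ten. Alexa Fluor 488 anti-GFP added with Ki-67 can boost retained GFP, but won't recover what has washed out.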